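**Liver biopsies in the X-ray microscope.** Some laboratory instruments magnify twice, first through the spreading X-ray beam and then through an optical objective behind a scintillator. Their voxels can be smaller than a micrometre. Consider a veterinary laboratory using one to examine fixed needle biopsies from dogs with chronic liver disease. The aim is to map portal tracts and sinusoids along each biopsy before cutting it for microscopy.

The usual approach is to select a stronger objective, but smaller voxels cannot compensate for weak contrast between liver and wax. Begin with narrow, unstained paraffin cores, scanned for many hours with drift correction and phase retrieval. Performance varies by laboratory, so judge yours against matching sections.

Where contrast falls short, freeze-dry fixed, unstained tissue, whose air-filled spaces then reveal the microanatomy. Subsequent paraffin embedding still permits H&E and immunostaining. Architecture is largely conserved, although specimens can contract to roughly 30% by volume, or two-thirds by length. Verify shrinkage and staining on spare canine tissue.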